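A normaliser that fails to follow the measurement becomes a source of error itself.

In RNA sequencing, all genes in a sample are scaled by one factor reflecting total reads. Many genes don't grow proportionally with that total, so their corrected values still depend on it, distorting correlations between genes.

In luminescent screens for protein binding, scores are divided by expression controls. When background increases less steeply than those controls, poorly expressed pairs look better than they should and well-expressed pairs look worse. Both outputs partly report the divisor.

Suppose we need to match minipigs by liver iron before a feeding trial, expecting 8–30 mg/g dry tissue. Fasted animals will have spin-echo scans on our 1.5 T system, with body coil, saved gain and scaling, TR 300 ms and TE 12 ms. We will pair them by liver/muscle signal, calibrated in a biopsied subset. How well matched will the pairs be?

Sorting on a ratio sorts partly on its denominator. Here muscle replaces total reads or expression, but contributes scatter, so the remedy is to omit it instead of fitting a better correction. Otherwise, expect some apparently matched pigs to differ in iron.

At stable settings, especially with short TR and iron below about 34 mg/g, muscle division can lose more precision than it gains. The sparse evidence favours it only at TR 1200 ms, and barely.

1. Measure mean liver signal S in a vessel-free 10 × 10 mm region.
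2. Fit ln(biopsy iron) = a + b × S.
3. Compare its errors with the ratio's, omitting one animal at a time.
4. Unless the ratio does better, pair animals by exp(a + b × S).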